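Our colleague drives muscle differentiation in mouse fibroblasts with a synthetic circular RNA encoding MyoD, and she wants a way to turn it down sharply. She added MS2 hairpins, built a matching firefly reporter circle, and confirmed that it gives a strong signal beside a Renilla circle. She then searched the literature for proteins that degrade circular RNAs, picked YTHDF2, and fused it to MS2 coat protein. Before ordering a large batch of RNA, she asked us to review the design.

The reporters are sound, but the search was too narrow. Looking only for circle-decay proteins leaves out deadenylation and decapping factors, which seem irrelevant to an RNA without ends. Yet tethered CNOT7 or DCP1A can lower expression from a synthetic circle more than tenfold. YTHDF2 is likely to leave around 60%, although that figure applies to plasmid-derived circles and the gap is approximate.

She should build both fusions before scaling up, and rank them by repression. A protein's natural substrate says little about this, since catalytically dead CNOT7 still works. Nor should she swap DCP1A for its enzymatic partner DCP2, which appears inactive on plasmid reporters.

We recommend cotransfecting capped, tailed effector mRNA with both RNase R-treated circles. After 48 hours, she should express each firefly/Renilla ratio as a fraction of that obtained with a Flag-coat protein fusion. She should also confirm that removing the hairpins abolishes the effect and that raw Renilla is unchanged. Support for these effectors comes from one luciferase system, so she must measure MyoD itself in her fibroblasts before relying on either.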